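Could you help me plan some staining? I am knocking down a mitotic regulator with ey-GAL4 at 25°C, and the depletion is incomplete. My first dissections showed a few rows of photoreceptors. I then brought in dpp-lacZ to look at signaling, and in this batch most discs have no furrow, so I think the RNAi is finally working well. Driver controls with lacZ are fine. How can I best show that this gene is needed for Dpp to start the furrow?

Your phenotype changed when the reporter went in, so test that first. The dpp-lacZ chromosome can leave controls normal yet prevent a weakened disc from forming a furrow. Why it does so is unsettled, and the extra regulatory DNA, insertion site or background could each contribute.

1. Cross so that knockdown siblings either inherit or lack dpp-lacZ, and collect driver controls of both kinds. Keep everything at 25°C.

2. Ignore lacZ while scoring. Count discs with furrows, measure the eye field, and calculate the share that stains for Elav. If the knockdown is harsher in carriers, regard that chromosome as an enhancer.

3. Name the defect from noncarriers. If your early rows of photoreceptors reappear at the posterior midline, the furrow starts and then stalls. Rearing another set at 18°C may reveal lagging lateral edges.

4. Stain noncarriers for phospho-Mad. If it matches controls, look at Wingless, vetting any new reporter likewise.

5. Check whether disc size and mitotic counts follow severity, and whether P35 helps, before blaming growth or death.

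Finally, confirm the reporter-free phenotype with another RNAi and a rescue construct.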